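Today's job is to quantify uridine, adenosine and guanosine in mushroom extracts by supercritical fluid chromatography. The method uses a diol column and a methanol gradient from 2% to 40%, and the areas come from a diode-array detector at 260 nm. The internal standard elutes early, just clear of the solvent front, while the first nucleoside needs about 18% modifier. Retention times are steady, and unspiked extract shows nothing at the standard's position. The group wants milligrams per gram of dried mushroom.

I will keep the 2% start and calibrate against the internal standard in the ordinary way. An early standard would concern me if its area came from an electrospray mass spectrometer. The spray can pulse while the mobile phase is mostly CO2, so early areas can jump around even when retention is repeatable. In that setting I would start a few points below the modifier level needed by the first analyte.

These areas, though, come from absorbance at 260 nm. They are measured in a pressurised flow cell, and no spray is involved. The low start is doing something useful by holding the standard away from the solvent front, and raising it could lose that separation.

So I will add the same amount of standard to every calibrant and extract, plot each nucleoside's area ratio against concentration, and read the extracts from those lines, with the usual blanks and replicate injections. Multiplying each concentration in mg/mL by the extract volume and any dilution factor, then dividing by the dry mass in grams, gives the requested figure.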